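Anyone imaging a calcium sensor through a mouse's cleared skull would assume that a quick brightening means neurons firing. Yet running can brighten even a calcium-insensitive protein, possibly because vessels narrow and less blood absorbs the light.

Microbiologists make a similar assumption when they boil spores and estimate dipicolinic acid by ultraviolet absorbance. Mutants with almost none can read high, because unidentified substances absorb there too. In both cases, the specimen contributes to a reading credited entirely to the target.

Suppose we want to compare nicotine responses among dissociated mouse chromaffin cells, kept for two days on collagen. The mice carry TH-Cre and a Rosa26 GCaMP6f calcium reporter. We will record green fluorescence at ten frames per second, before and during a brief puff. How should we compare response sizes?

Here too, one channel collects light from two sources. The cell's own glow corresponds to the spores' unidentified material, but it enters the baseline, so it should shrink the usual ratio of peak to resting fluorescence, F/F0, wherever sensor is scarce.

That is probably why F/F0 fails to cancel expression in very dim cells. TH-Cre labels unevenly, even with Rosa26, and barely fluorescent cells can give ratios about sevenfold smaller with normal timing. Plot peak F/F0 against background-subtracted resting brightness, compare kinetics, and report dim and bright cells separately. Suspect weak expression before different physiology, and consider Sox10-Cre for more uniform labeling.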